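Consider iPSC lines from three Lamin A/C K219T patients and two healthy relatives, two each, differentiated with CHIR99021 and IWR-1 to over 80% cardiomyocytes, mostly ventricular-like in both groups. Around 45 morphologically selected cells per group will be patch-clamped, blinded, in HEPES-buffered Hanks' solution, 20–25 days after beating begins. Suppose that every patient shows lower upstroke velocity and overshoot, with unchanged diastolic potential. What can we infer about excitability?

Let's sketch the upstroke. Its maximum slope tracks net inward current per unit capacitance, mainly sodium current in ventricular-like cells, and the overshoot shows how far that current drives the membrane. Both falling together points to less available inward current.

Could patient cells simply be more depolarised, inactivating their sodium channels? That would matter, but the unchanged diastolic potential argues against it. Could we be comparing different cell types or maturities? Similar ventricular-like proportions, matched age, blinding and agreement across all three patients make that unlikely to explain the pattern.

We should also remember that young iPSC cardiomyocytes rest at fairly depolarised potentials, so calcium current can contribute to the upstroke. This matters if control upstrokes are only around 10 V/s, and it affects which channel we blame more than whether the upstroke is impaired.

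So we can infer reduced excitability in the patient cardiomyocytes, in the sense of a weaker regenerative upstroke, most likely from reduced sodium current. That predicts slower conduction, although we haven't measured conduction or firing threshold. Voltage clamp would separate lower sodium current density from altered gating, and isogenic correction would tie the defect to K219T itself.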